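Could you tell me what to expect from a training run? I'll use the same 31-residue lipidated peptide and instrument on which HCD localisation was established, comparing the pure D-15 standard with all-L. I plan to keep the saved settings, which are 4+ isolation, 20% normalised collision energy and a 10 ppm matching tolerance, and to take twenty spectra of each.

An inherited setting is worth a glance whenever the result is a small difference between samples, because good spectra alone don't establish sensitivity to it. This assay can lose the site, for unknown reasons, when the 3+ precursor is selected. It also misses residues near either end.

Your saved method isolates 4+, however, and position 15 is central in the very peptide for which that charge works. There is no need to screen other precursors.

Go ahead, divide each intensity by the sum of matched fragments, and subtract the all-L values. Expect the strongest significant gain among doubly charged y ions at about y16 or y15, corresponding to cleavage after residue 15 or 16. The offset varies a little, so a three-residue window containing position 15 counts as success.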